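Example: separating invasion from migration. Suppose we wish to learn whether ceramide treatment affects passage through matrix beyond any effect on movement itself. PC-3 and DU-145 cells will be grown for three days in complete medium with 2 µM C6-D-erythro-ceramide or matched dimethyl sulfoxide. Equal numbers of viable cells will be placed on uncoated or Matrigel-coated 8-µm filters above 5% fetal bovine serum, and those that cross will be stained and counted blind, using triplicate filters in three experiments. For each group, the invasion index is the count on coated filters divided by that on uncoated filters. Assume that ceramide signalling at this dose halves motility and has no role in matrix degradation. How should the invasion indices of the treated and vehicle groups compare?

The obvious expectation is that the indices will match. Cells must move to cross either filter, so halving motility should halve both counts. If vehicle gives 400 cells on uncoated filters and 100 on coated filters, ceramide should give about 200 and 50, and both indices are 0.25.

Ceramide can also cause apoptosis, so could cell loss upset this? To change the index, it would have to reduce the count proportionally more on one type of filter. However, 2 µM in complete medium is a mild exposure, with substantial killing generally requiring roughly ten micromolar or more. Equal numbers of viable cells are loaded, which removes any difference in growth over the three days. Any modest loss afterwards would affect both filter types and largely cancel in the ratio.

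The expectation therefore holds. Within each cell line, treated and vehicle groups should have about the same invasion index, with the lower count through Matrigel explained by reduced movement alone.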